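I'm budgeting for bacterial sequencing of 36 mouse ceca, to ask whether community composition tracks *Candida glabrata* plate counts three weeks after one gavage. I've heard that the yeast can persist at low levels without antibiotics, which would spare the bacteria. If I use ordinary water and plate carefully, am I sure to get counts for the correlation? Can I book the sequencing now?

Those counts come from spreading a small share of each cecum on agar, so untreated carriage, roughly 10³ CFU/g, may produce only five colonies. Such carriage can last three weeks, but it isn't assured. Labs get different results, with some seeing clearance within days to two weeks, and careful plating cannot prevent that.

First give a few cages 10⁸ viable wild-type cells per mouse on plain water. Plate undiluted stool homogenates through day 21, then ceca. Hold the booking until most mice plateau and finish positive while saline controls remain negative.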